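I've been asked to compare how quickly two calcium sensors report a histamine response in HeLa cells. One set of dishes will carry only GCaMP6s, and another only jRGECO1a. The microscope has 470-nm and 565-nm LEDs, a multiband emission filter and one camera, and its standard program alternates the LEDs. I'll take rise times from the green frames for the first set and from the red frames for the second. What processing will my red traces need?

I should simply subtract background and compute ΔF/F as usual. The worry with this kind of rig is that a 565-nm LED's extra peak near 425 nm can pass its excitation filter and might excite a green sensor sharing the field with the red one. For coexpressing cells, I would add a 450-nm longpass and image a green-only control and a blank. Here each dish holds a single sensor, so my jRGECO1a recordings contain no GCaMP to excite. I'll keep the standard program and measure rise times from the red traces without unmixing.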